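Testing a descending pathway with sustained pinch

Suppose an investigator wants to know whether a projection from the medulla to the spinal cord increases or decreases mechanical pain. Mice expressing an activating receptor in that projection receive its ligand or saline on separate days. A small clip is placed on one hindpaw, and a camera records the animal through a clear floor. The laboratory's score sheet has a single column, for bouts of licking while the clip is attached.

That column cannot establish the direction of the effect. Licking falls with analgesia, but it can also fall as pain intensifies and the mouse shakes its paw instead.

After dosing, film an unstimulated baseline, about 60 seconds of pinch, and a fixed period after removal. Start with five minutes, confirming in pilot animals that controls recover within it. Mark when every shaking and licking episode starts and ends, and report seconds and bouts.

Prespecify three main outcomes: shaking time during the pinch, licking during the pinch, and licking after removal. The last is revealing because controls soon stop, whereas sensitized mice may continue for minutes.

Increased shaking with prolonged licking afterward indicates a heightened response, even when licking during the pinch declines. Infer analgesia only if responding falls, no other pain behavior replaces it, and movement is intact.

Evidence for this reversal is limited, and competition between the behaviors has not been tested directly. Plot shaking against licking for each mouse, and confirm the direction with another sustained stimulus, such as mustard oil.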